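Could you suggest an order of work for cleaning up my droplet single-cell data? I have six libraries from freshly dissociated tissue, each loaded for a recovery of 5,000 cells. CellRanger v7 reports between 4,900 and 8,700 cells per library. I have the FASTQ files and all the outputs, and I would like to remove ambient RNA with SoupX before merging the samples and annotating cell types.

Start by deciding which barcodes are really cells. CellRanger can accept thousands of nearly empty droplets, and passing these straight to SoupX can multiply its contamination estimate, so that correction removes real expression.

Draw a log-UMI histogram for every library. Wherever calls well exceed 5,000 and a separate low peak appears, rerun with `--force-cells=6000`, about 20% over target. You want a remnant of that peak to survive as a sign that the good cells are all included. Increase the cap if none does.

Next, set a threshold at each library's trough. Cluster provisionally and drop the barcodes beneath it, sparing any group with markers of its own. Recluster and run `autoEstCont` using those cells, their clusters and the full raw matrix.

Expect roughly 0–10% for whole cells, and revisit the calls if you get much more. The margin has had little testing, so confirm that nearby caps give similar estimates before running `adjustCounts`. Avoid forcing if you distrust your loading counts or the low peak holds real RNA-poor cells.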